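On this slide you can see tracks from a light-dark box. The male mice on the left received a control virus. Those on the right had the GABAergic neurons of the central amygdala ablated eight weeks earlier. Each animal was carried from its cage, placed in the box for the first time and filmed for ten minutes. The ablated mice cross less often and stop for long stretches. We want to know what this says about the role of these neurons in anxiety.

You will probably suggest fear, or perhaps a motor defect. I want you to add epilepsy. These cells help restrain excitatory neurons in the posterior basolateral amygdala, which can drive severe seizures. Remove them, and mice can become epileptic in a month or two. Moving to a new place seems to bring attacks on, and we have just moved every mouse to a new place. A seizure can mimic freezing, and afterward the animal hardly moves.

So what do you do? Start with the footage, including the transfer, and hide the group labels. Assign modified Racine stages. One is facial movement, two is head nodding, three is clonus of one forelimb, four is bilateral clonus with rearing, five is falling and six is death. Ask whether any mice died unexpectedly.

Next comes the step that matters most. Cameras miss subtle seizures, so you record EEG, synchronized with video, during the test itself. Give both groups frontal and parietal screws and a cerebellar reference, and sample at one kilohertz. Begin several days ahead in the home cage and keep recording through the transfer.

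Now read the trace under every pause. You are looking for spikes, and for big discharges followed by flattening, the mark of a generalized seizure. Your baseline and control recordings set the thresholds.

Then report how many mice seized, and analyze behavior twice, once with everything and once leaving out each seizure until the EEG recovers. Remember that chronic epilepsy could explain what remains, and that a short recording can miss occasional or deep events.

Finally, to learn what these neurons normally do, silence them reversibly or test earlier, keeping the electrodes on. Our knowledge here is slim and comes from males, and the effect on anxiety scores is something you must measure. Until then, say that ablation reduced exploration and that seizures may be why.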